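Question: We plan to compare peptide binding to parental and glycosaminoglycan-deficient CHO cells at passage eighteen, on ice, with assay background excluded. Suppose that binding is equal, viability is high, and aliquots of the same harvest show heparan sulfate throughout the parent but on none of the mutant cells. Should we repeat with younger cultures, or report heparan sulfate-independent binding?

Best answer: A defective line that has been passaged repeatedly may end up dominated by cells without the defect. Something comparable happens in yeast chromosome shuffling, where unaltered cells are probably enriched because they avoid the damage. In CHO mutants, an unexplained takeover by heparan sulfate producers can make the two lines bind alike.

That explanation needs positive cells to be present during the assay. Your aliquots would show that they are absent from the very harvest tested, so younger cultures would add nothing on this point.

Go ahead and report heparan sulfate-independent binding under your conditions. Use that exact description, since the staining says nothing about other glycans.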